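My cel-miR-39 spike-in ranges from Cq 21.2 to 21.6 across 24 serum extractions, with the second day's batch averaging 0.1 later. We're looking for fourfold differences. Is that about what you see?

Yes, that's normal, and at the tight end for serum extractions, where a spread of up to about one cycle is commonly accepted. Your 0.4 cycle range amounts to roughly 1.3-fold between the extremes, and the 0.1 cycle shift between days is about 7%, within ordinary qPCR replicate noise. A fourfold difference is two cycles, so I'd keep all 24 and carry on.

The spike-in shows that recovery, reverse transcription and amplification were consistent, but it can't see differences in the serum itself. For the comparison, normalise to a few stable endogenous miRNAs as well, and check haemolysis if you haven't already. A miR-23a minus miR-451a Cq difference above about seven is the usual warning sign.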